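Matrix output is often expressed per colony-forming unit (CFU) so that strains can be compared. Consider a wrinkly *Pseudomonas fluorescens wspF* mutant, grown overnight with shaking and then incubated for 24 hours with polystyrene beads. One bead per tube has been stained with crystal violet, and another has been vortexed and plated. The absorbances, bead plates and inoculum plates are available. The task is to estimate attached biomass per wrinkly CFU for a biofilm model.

The denominator needs attention first. Although the culture began wrinkly, roughly a fifth to two-fifths of the recovered colonies may be smooth. Suppressor mutations that relieve costly matrix production probably spread during shaking, and growth on a bead does not exclude their carriers.

Score both colony types on the inoculum and bead plates of every replicate, using equally old ancestral colonies as the smooth reference. Then calculate:

Smooth fraction = smooth / (smooth + wrinkly).

Wrinkly CFU per bead = wrinkly colonies × dilution factor × recovery volume / plated volume.

Comparing the two fractions shows whether smooth cells accumulated before or during bead incubation. If a third of the bead colonies are smooth, using the total overstates wrinkly CFU 1.5-fold. Check dispersal too, since a wrinkly clump produces only one colony.

Even the corrected denominator cannot give a pure-culture parameter, because the stain measures the whole population. Report absorbance alongside total CFU, wrinkly CFU and smooth fraction. The expected range rests on limited evidence from one allele, so use your own frequencies in the model.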